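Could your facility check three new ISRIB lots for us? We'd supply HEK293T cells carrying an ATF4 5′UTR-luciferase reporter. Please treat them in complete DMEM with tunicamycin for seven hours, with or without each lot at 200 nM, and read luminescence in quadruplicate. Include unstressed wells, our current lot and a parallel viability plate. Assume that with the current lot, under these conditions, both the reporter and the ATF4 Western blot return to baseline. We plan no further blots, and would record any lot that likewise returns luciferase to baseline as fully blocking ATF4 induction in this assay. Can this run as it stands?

The main issue is whether baseline luciferase can stand in for baseline ATF4. The reporter captures translation through the ATF4 leader, whereas the endogenous protein also depends on transcription and turnover, so the two can diverge. ISRIB also loses its effect when eIF2α phosphorylation is very high. However, your current lot brings both readouts to baseline with these cells, this stressor and this timing. New lots of the same molecule should not alter that relationship.

What could a new lot do differently? It might contain something toxic that lowers the signal, which the viability plate should reveal. An impurity might inhibit luciferase or general translation without killing cells, but at 200 nM total compound it would have to be very potent, and to cause a false pass it would also have to accompany defective ISRIB. Nothing here suggests that coincidence. ISRIB dissolves poorly, but a badly underdosed stock would leave residual signal and stand out against your current lot.

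There is also the dose, which sits well above ISRIB's usual half maximal concentration in cells. A somewhat weaker lot could therefore pass. That would matter if you were claiming equal potency or purity, but you are only recording full blockade in this assay. The unstressed and tunicamycin wells define the response window, the current lot shows that the run behaved, and quadruplicates should be adequate for that call.

Yes, this can run as it stands. I see no need for further blots, and I would be comfortable recording a lot that returns luciferase to baseline with preserved viability in the words you propose.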